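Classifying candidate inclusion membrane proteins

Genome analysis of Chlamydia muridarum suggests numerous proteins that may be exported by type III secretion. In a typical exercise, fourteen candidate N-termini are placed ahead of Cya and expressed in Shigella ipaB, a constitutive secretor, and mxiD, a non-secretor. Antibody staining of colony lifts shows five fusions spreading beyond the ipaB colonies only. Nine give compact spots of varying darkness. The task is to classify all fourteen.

Compact spots are inconclusive, as colony lifts frequently miss secretion. All nine therefore require immunoblots of fractionated liquid cultures from both strains, with cAMP receptor protein as the lysis control and IpaD as the secretion control.

Concentrated supernatant can contain traces of a plentiful non-secreted fusion, so classification rests on the proportion released, S/(S + cP). Here S and P are unsaturated supernatant and pellet signals, and the supernatant lane represents c times as much culture. A positive releases a clear proportion from ipaB only. Known secreted and non-secreted fusions provide the scale, since no cutoff is validated.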